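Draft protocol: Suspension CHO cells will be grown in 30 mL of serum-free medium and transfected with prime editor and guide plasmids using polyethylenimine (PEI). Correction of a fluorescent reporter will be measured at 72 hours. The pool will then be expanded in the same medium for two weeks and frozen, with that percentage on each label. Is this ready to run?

Comments: The label describes the pool many divisions before freezing. It stays accurate only if all cells multiply alike, since any group that is held back loses ground. Yeast cells marked by a jumping genetic element become rarer during regrowth although the mark is inherited, probably because the element's activity is costly.

Here the cost may lie in getting the editor in. In unselected HEK293 cells given PEI, even a permanent, growth-neutral edit declines after about 72 hours, probably because edited cells took the most toxic dose. That evidence is thin, and for CHO it is only a suspicion, but your labels could promise more than the vials hold. Please add these steps.

1. Measure every three days until the fraction settles, and again at freezing.
2. If it falls, sort positive and negative cells, let them recover, and follow a 1:1 mixture for twelve days. A steady ratio would implicate delivery.
3. Compare PEI with gentler reagents, choosing by late yield.
4. If yield remains poor, integrate a selectable editor driven by CAG rather than CMV. Should editing stay low after a week of selection, check editor expression before redesigning the guide.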